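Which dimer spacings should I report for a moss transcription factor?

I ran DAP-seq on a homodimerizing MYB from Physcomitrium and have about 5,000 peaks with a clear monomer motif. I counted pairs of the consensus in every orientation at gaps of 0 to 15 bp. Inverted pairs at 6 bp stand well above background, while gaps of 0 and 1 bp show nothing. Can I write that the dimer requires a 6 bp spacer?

That sentence could exclude your protein's commonest dimeric site. When subunits sit tightly together, one may prefer entirely different bases, so a search for two consensus copies misses the site, usually even with a mismatch allowed.

Learn whole-site matrices de novo from high-throughput SELEX, using full-length protein and long random inserts, with neither half forced to match the monomer. Scan real and shuffled peaks. If an enriched matrix has an unfamiliar half, change that half's informative bases and rescan. Hits should drop sharply if it contributes. Until then, report the tight gaps as unresolved.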